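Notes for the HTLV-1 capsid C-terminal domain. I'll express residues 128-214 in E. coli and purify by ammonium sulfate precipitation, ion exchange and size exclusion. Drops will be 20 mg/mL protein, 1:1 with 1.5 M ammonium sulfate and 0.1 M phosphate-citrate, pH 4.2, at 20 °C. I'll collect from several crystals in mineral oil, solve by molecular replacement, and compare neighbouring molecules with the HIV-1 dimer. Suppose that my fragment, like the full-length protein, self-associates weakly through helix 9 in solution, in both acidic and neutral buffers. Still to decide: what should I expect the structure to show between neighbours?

I should expect a dimer with helix 9 of one molecule packed against helix 9 of its neighbour, related by a twofold or near-twofold axis. It should broadly resemble the HIV-1 arrangement, though the crossing angle and side-chain contacts may differ.

The fragment is roughly 10 kDa, so the drops start near 1 mM, and the concentration in a crystal is tens of millimolar. That, together with ammonium sulfate strengthening hydrophobic contacts, favours even a weak dimer. The association persists in acid, so pH 4.2 should not prevent it.

Could such a contact be merely packing that the full-length protein never uses? That would be a serious possibility if the lattice were my only evidence. Here both fragment and full-length protein associate through helix 9 in solution, including at neutral pH, so the interface exists independently of crystallisation and truncation.

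If the asymmetric unit holds one chain, I'll generate symmetry mates to find its partner. I'll then take the helix 9 pair as the dimer and superpose it on HIV-1.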